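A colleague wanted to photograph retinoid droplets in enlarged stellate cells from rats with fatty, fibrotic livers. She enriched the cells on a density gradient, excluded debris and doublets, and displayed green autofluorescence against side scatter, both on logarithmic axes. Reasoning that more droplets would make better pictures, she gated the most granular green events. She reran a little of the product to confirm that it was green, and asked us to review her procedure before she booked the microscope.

The gate sits at the very top of the side-scatter range, and nobody has looked at what it collects. In the equivalent mouse preparation, most such cells leave the sorter opaque, with fluorescence throughout the cytoplasm and no discrete droplets. They are still green, so her rerun cannot reveal them.

She should replot green fluorescence against linear side scatter, because a logarithmic axis squeezes the medium and high bands together. Scatter from the 561 nm laser is preferable, as it avoids droplet fluorescence excited at 488 nm. With the green floor above healthy-liver cells and the dim population, she should test-sort both bands and score 100–200 cells from each by phase contrast and fluorescence. If opaque cells take over at high scatter, she should cap the gate there and collect the medium band.

This boundary is untested in rats, so that microscope check must decide. As a starting assumption, she should expect only about half of the medium band to be intact, and photograph visibly intact cells the same day.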